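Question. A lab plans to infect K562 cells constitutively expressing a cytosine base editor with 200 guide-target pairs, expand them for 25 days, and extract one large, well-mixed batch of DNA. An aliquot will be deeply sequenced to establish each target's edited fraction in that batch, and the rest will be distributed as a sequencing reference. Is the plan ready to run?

Model answer. The cells divide for weeks while carrying a potentially costly activity, which gives the least active ones time to spread. In such cultures, editing can decline from about three weeks, possibly through editor toxicity. A screen of guide efficiency would therefore pool reads from around days 10–17, after confirming stability with a time course.

That decline misleads only when the final fraction is taken to show how well a guide works. Here the quantity wanted is the composition of the extracted DNA itself. Any overgrowth ends at extraction and is represented equally in every aliquot. The plan is ready: harvest on day 25, sequence and distribute.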